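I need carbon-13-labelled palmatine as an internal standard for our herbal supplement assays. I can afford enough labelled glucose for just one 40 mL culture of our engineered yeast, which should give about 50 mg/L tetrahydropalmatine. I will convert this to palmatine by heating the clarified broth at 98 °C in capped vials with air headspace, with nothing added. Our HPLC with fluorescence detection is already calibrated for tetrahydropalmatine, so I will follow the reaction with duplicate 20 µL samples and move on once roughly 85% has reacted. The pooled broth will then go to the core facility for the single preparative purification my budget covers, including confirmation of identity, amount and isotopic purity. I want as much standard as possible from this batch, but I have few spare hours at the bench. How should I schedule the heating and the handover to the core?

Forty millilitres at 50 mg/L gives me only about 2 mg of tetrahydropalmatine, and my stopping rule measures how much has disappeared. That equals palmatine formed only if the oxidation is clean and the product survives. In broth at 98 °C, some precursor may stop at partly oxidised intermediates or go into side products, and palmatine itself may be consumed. Could palmatine still be forming after the precursor has gone? The conversion removes four electrons, presumably in two stages, and my precursor peak vanishes at the first. If the second is slower, I could reach 85% consumption with most of my label still in intermediates, which the core would separate and discard. Material that looked lost might simply need more time.

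So I will stop on palmatine itself, measuring its separated peak near 345 nm against the unlabelled standard from our supplement assays. That would also reveal any product breakdown. I cannot predict the lag, but heating costs no bench time, so I will set aside two days and be ready to extend.

I will leave generous air headspace, take a sample before heating, and then run one each morning and evening, which uses very little broth. Heating ends when samples many hours apart show no rise beyond the scatter of my duplicates. I will book the core provisionally for the third day, and pool and hand over only once that plateau is clear.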